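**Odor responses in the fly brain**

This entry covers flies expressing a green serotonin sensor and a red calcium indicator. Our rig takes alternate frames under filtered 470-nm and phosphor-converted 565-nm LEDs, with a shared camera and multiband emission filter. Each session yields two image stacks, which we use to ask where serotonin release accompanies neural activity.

A quick overlay could mistake serotonin-sensor fluorescence for calcium.

1. Mount a 450-nm longpass after the 565-nm LED, because its secondary 425-nm peak can penetrate the excitation filter and excite the green sensor, whose light our emission filter passes.
2. Image a green-only fly with and without the longpass, since leakage must be measured on each rig. Darkening beyond normal transmission loss confirms it.
3. Redo affected sessions, because their red stacks mix both indicators.
4. Interpret or unmix only clean red stacks, since subtraction assumes they contain no green signal.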